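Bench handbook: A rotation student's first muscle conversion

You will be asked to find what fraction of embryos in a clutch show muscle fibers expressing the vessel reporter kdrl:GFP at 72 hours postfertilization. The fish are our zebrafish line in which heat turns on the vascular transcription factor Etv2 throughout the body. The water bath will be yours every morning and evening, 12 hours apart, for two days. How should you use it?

1. Claim only one of the four slots. In this line a single induction yields green fibers at 72 hours, but four at half-day intervals yield none. Using every slot would make a responsive clutch score zero.

2. Time the cross so that embryos are 24 hours old at your slot. Their muscle grows less responsive between 22 and 30 hours and then stops responding.

3. Heat them to 38.5°C for 30 minutes, together with siblings lacking inducible Etv2. The siblings show what warmth alone does.

4. Move them back to 28.5°C in plain embryo medium. Avoid drugs that inhibit the growth factor VEGF, which converting cells need for survival and maturation.

5. At 72 hours, search each whole trunk for green fibers outside the native vessels, since only part of the muscle converts. Some damaged vessel sprouts are expected. Divide the number of positive embryos by the number of Etv2 carriers with the reporter that you examined.

6. If the fraction disappoints you, verify staging and bath temperature, because these embryos are now too old to respond. Start a new clutch and shock it once.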